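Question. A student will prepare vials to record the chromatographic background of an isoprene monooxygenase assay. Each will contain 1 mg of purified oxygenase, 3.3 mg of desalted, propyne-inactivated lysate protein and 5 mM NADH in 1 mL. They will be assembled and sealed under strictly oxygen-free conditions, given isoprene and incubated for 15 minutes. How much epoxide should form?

Model answer. A large amount of one component is drawing on a fixed pool of helpers, and such crowding can deprive a capable molecule of what it needs. In cell-free translation, for instance, natural transfer RNAs can take codons intended for laboratory-made ones. This much oxygenase can suppress turnover, probably by tying up the lysate's partner proteins, and in an activity test it could make good enzyme appear dead.

However, competition can change the yield only if the reaction is possible. The epoxide's oxygen atom comes from molecular oxygen, which these vials lack. Partners may well be tied up, but no epoxide should form at any dose. The student can prepare the vials as planned.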